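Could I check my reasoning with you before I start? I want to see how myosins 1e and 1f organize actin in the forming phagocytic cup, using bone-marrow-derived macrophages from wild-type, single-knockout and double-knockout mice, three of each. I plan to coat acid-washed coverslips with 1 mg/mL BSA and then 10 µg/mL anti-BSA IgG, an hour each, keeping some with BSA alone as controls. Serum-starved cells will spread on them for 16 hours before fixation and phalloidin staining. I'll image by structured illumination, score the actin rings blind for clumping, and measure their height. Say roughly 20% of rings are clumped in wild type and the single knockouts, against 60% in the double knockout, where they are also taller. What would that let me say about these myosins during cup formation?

My first question is what these rings would be at the moment of fixation. Macrophages engage an IgG-coated surface within minutes, and the spreading that models cup formation is largely over within about half an hour. By 16 hours, I would expect them to have internalized many Fc receptors, degraded or stripped some of the coating, and established integrin adhesions. Actin rings in such cells are more likely to be podosome rosettes or related adhesion structures. Myosins 1e and 1f could well affect those too, so a reproducible difference between genotypes could have little to do with forming cups. BSA-only controls would not settle this, since even an IgG-dependent difference could be a late consequence of stimulation.

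I also wonder whether flat glass could create a phenotype absent around particles. It removes curvature and closure, but early spreading uses the same receptors and actin machinery, and every genotype meets the same surface. That seems a modest limitation compared with the timing.

So I would read 60% against 20% clumping, with taller rings, as evidence that the two myosins act redundantly in organizing actin in long-adherent macrophages. It would not establish their role during cup formation. For that, I would starve the cells briefly, let them land on the coverslips, and fix at roughly 5, 10 and 15 minutes, checking that rings depend on IgG. If the same phenotype appears then, ideally also in cups around IgG-coated beads, you could make the claim you want.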